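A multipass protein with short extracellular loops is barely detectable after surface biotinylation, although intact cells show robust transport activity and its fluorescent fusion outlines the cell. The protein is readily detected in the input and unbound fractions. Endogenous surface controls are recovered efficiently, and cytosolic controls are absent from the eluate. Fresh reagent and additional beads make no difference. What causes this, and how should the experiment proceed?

The protein most likely lacks accessible extracellular lysines. Sulfo-NHS reagents need a primary amine, and short loops may have none, or hold them too close to the membrane, beneath glycans or possibly in salt bridges. The controls show that the procedure works, and transport supports surface expression, so change the detection strategy.

1. Check your exact construct's predicted structure for exposed extracellular lysines, glycosylation sites and an exposed amino terminus. Even close orthologs can label differently.
2. If an amine is available, try a membrane-impermeant reagent with a longer PEG spacer, at about 1 mg/mL in borate-buffered saline, pH 8.5 to 9, for 30 minutes on ice.
3. Otherwise, or if labeling stays weak, quantify the fusion's confocal colocalization with a plasma membrane marker such as CAAX in another color, using a thresholded Manders coefficient per cell. Overlap cannot prove insertion and may miss small differences, so confirm by plasma membrane fractionation, blotting for ER contamination. Include an ER-retained control in both.
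4. If you need a pulldown and the protein is glycosylated, label its sugars instead. Oxidize with 1 mM sodium periodate for 15 to 20 minutes on ice in the dark, then use 100 to 250 µM aminooxy-biotin with 10 mM aniline at pH 6.7 for an hour in the cold.
5. If these fail, insert an HA tag into the largest loop and stain unpermeabilized cells, or introduce an extracellular cysteine for an impermeant biotin maleimide. Confirm that the modified protein still transports.

For comparing mutants or treatments, the external tag with flow cytometry is particularly useful, because the fluorescent fusion lets you normalize surface staining to total expression in each cell. Do not interpret the present unbound fraction as an intracellular pool, since it also contains unlabeled surface protein.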